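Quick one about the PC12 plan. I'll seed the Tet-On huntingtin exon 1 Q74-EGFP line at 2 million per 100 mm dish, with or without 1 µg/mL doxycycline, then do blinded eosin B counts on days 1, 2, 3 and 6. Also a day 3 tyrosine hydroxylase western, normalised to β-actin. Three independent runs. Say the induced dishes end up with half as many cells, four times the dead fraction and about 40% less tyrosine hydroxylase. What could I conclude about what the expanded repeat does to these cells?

Let's list what changes when we induce: the cells receive doxycycline, make an EGFP-tagged huntingtin fragment, and acquire its expanded repeat. Could the first two explain the result? Doxycycline can inhibit mitochondrial translation and slow growth, and abundant EGFP can burden cells. However, 1 µg/mL is a routine inducing dose, and both effects are usually mild. They would have to halve the population and quadruple the dead fraction, which is unlikely, whereas aggregation and toxicity are characteristic of Q74 exon 1. They could contribute to slower growth, but they are poor candidates for the whole pattern.

Next we consider tyrosine hydroxylase. Its expression in PC12 cells rises with cell density, so sparser induced dishes could contain less for that reason, and actin normalisation would not correct it. What matters is the gap on day 3. These cells grow slowly, so if the twofold difference only develops by day 6, density probably explains little of a 40% fall. If the gap is already large on day 3, we should blot uninduced cells at a matching density. Simple cell loss is largely accounted for by normalising to actin.

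We could therefore conclude that inducing Q74 exon 1-EGFP reduces net growth, increases the proportion of dead cells and lowers tyrosine hydroxylase relative to actin. Toxicity from the expanded fragment is the likeliest explanation. We should collect floating cells for the counts, and we cannot assume that division slowed, since death also lowers cell numbers. Nor does the western alone show transcriptional repression or reduced dopamine. To state formally that repeat length is responsible, we would add a short-repeat line, such as Q23-EGFP, at similar expression and the same doxycycline dose. We would expect that line to be largely spared.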